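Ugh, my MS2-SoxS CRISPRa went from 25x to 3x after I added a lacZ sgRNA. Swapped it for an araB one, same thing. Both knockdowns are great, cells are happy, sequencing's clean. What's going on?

Your guides are most likely competing for a limited pool of dCas9. The new sgRNA takes up protein that used to carry the scaffold RNA (scRNA), and two unrelated targets giving the same drop points to the extra guide itself. The knockdowns can still look great because plain sgRNAs seem to compete better than MS2-extended ones, and repression tends to tolerate a shortage better than activation does.

I'd try these fixes in order:

- Put the repression spacer on the same MS2 scaffold as your activating guide, so they compete evenly. Bound downstream of the promoter, it should still repress despite recruiting SoxS. Scaffold mismatch doesn't matter in every setup, so check that activation recovers and knockdown holds. Both guides now bind MCP-SoxS, so you may need more, though that can raise background.
- Turn down the repression guide with a promoter roughly three to ten times weaker, or a lower-copy vector. You probably have knockdown to spare, and even matched guides can saturate dCas9.
- Raise activating scRNA expression with a stronger promoter or a second cassette, so it wins more of the pool.
- Raise dCas9 about two- to threefold, watching growth because too much is toxic. The rescue may be only partial.

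The other possibility is that the new cassette lowered scRNA or activator expression. If it sits next to either one, readthrough or promoter interference could do that, and a strong terminator and some spacing should fix it. If it came on an extra plasmid, check that the origins are compatible.

To tell these apart, run the original strain alongside one with a non-targeting sgRNA and one with the same cassette lacking the dCas9-binding handle. Include an off-target scRNA control for each, so you can see whether activated signal fell or basal signal rose. If only the intact non-targeting guide hurts activation, it's competition. If the handle-free version does too, look at the construct. Recovery with extra dCas9 would support competition, and is the quickest test if yours is inducible.

If you can't find a balance, move repression to an orthogonal protein such as dCas12a, or simply delete the gene if it needn't be switchable. For future comparisons, keep the total guide number constant with non-targeting fillers on the same scaffold, so every strain carries the same load.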